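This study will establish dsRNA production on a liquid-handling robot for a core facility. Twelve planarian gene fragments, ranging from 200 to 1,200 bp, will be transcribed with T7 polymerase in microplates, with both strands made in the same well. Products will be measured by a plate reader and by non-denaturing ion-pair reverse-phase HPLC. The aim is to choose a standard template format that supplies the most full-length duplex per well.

Promoter direction will be the primary factor. The customary convergent format is expected to yield severalfold less, probably through interference between opposing polymerases, and automation does nothing to remove that cause.

The candidate format will carry two outward-facing promoters separated by about 225 bp, each transcribing one of two directly repeated target copies. It will be tested both cut at the outer target ends and cut in the backbone with three terminators retained on each side. Convergent run-off templates will serve as controls, since existing evidence spans few targets and one kit.

Every well will receive 250 fmol of template per 20 µL and two hours at 37°C, followed by DNase, RNase T1 and purification. Trimming is required because terminator tails would inflate absorbance and obscure any purity benefit.

Mass in micrograms will be calculated as A260, corrected to a 1 cm path, × 46.5 × dilution factor × volume in millilitres. The primary outcome will be mass multiplied by the full-length peak fraction. Later peaks will be scored as apparent multimers, which trimmed terminator products should show less often than run-off products.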